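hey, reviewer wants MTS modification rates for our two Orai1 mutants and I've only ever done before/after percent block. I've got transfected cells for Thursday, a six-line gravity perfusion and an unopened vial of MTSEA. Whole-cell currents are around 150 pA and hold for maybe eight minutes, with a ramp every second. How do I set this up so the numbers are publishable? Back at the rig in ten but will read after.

Apply MTSEA continuously while ramping, fit the time course, and show that 1/tau scales with concentration. Aim for a tau of 15 to 60 s, with one concentration per cell.

1. Warm the vial before opening. Make a 100 mM stock in cold water, keep it on ice and replace it every couple of hours. Dilute and prime the line just before each application, because MTSEA hydrolyses within minutes at bath pH.
2. Load lines with your usual recording solution (typically 20 mM calcium), MTSEA, 50 to 100 µM lanthanum for leak, and 5 mM DTT or BMS for reversal. Keep reductant out of any shared dead volume until needed.
3. Time the exchange at the cell with lanthanum block. It should be at least five times faster than your shortest tau.
4. Pilot each mutant at 100 µM and adjust. Use a fresh coverslip after every application.
5. Allow two to three minutes for the current to stabilize, record 45 s of baseline, apply MTSEA for four taus, wash for 30 s and finish with lanthanum. Only block that survives washout counts as modification. Show reversal in a few faster runs.
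6. Fit leak-subtracted current at −100 mV with an exponential and a free plateau. Calculate k = 1/(tau × concentration), so 20 s at 100 µM gives 500 per molar per second.
7. Get five or six cells per mutant, then three or more at a threefold different concentration. If tau barely changes, go lower, because something other than the reaction is limiting.
8. Include about three cells each for buffer-only rundown and MTSEA on the parent construct. This may need a second day.

Report individual k values, mean and error, holding potential and calcium concentration. If much of the block washes off, use 5 to 10 s applications and fit post-wash current against cumulative exposure. MTSEA also crosses membranes, so if sidedness matters, check with 5 to 10 mM cysteine in the pipette.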